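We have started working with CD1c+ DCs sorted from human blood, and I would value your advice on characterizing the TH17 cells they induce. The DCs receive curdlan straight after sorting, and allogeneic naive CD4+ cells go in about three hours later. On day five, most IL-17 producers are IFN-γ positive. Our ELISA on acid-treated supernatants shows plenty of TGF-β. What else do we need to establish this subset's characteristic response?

First vary how long the DCs see curdlan alone. In monocyte-derived DCs, TGF-β activation takes many hours, and T cells introduced earlier become skewed toward IFN-γ. Your ELISA counts latent TGF-β too, so it cannot exclude this.

Set up donor-matched 3 h, 48 h and unstimulated arms, checking DC viability. Add naive cells 1:1 and restimulate five days later. The kinetics may differ in blood DCs, so use reporter cells to track active TGF-β through priming and at T cell addition.

Include 20 ng/ml active TGF-β1 in parallel short-primed wells, and 5 µg/ml antibody against TGF-β receptor II in parallel long-primed wells. Score total IL-17+ cells and the proportion of them expressing IFN-γ. If timing is responsible, that proportion will fall with longer priming or added cytokine and rebound with blockade. If it stays high at 48 h, check for blocked or excessive type I interferon signaling.

Confirm any shift in sorted IL-17+ cells using IL10, MAF and PTGDS against IFNG, TBX21, IL1R1 and CXCL3. Until then, describe your finding as specific to three-hour priming.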